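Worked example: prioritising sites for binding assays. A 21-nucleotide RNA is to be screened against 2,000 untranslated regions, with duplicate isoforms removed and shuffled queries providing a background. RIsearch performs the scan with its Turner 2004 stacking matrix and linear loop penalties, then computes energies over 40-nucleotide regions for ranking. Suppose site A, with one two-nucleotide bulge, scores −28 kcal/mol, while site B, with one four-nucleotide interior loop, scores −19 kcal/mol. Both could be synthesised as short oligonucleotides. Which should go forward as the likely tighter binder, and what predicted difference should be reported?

The stability of an RNA duplex comes mainly from stacking between adjacent base pairs, offset by penalties for bulges and loops. RIsearch takes its stacking terms from the Turner parameters and gains speed by replacing the detailed loop tables with penalties that grow linearly with length.

Could that shortcut reverse the ranking? Its error does vary with loop size and sequence, but each of these duplexes has just one small interruption, for which the departure from the full nearest-neighbour model should be roughly 1 to 2 kcal/mol. That could swap closely scored sites, but even errors in opposite directions would fall well short of the gap here. Testing short oligonucleotides also removes most of the surrounding structure that could hide a site in a full transcript.

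Site A should go forward. The difference is −28 − (−19) = −9 kcal/mol, which should be reported as a predicted hybridisation energy about 9 kcal/mol more favourable for A than for B.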